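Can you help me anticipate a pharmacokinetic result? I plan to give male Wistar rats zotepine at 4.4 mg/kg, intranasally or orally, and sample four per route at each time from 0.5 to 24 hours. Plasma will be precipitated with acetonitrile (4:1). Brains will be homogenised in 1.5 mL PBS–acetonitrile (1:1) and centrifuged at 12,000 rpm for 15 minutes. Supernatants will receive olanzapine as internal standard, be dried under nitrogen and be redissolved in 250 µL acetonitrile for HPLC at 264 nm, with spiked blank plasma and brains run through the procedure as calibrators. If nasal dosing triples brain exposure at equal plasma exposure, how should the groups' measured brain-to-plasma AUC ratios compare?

Acetonitrile both releases zotepine and creates a pellet that can retain it. Zotepine is a lipophilic base, so the 80% acetonitrile used for plasma should extract it well, whereas the half-aqueous brain mixture may leave more in lipid-rich debris. Olanzapine is added after centrifugation and cannot correct that loss. The calibrators can, however, because they pass through the same extraction in the matching matrix. Even if spiked drug extracts somewhat better than drug in dosed tissue, the bias applies to both routes and cancels between them. Distortion would require recovery to change substantially with concentration, which is unlikely when trace drug partitions into a vast excess of tissue.

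Drying and redissolving introduce other effects. Olanzapine can oxidise, PBS leaves salts that may trap drug, and injecting neat acetonitrile can broaden early peaks. These also affect the calibrators and have no reason to favour either route, so they should mainly add scatter.

Low recovery could matter indirectly if late samples fall below the UV quantification limit. Equal plasma exposure makes plasma losses broadly comparable, but the oral brain curve could become unquantifiable sooner. Losing a tenth of that AUC would turn a threefold difference into about 3.3-fold, and integrating both groups over a common quantifiable interval limits the problem.

The measured brain-to-plasma AUC ratio should therefore be about three times higher after nasal dosing than after oral dosing. Incomplete extraction might shift both absolute ratios, but it should leave their comparison essentially intact.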